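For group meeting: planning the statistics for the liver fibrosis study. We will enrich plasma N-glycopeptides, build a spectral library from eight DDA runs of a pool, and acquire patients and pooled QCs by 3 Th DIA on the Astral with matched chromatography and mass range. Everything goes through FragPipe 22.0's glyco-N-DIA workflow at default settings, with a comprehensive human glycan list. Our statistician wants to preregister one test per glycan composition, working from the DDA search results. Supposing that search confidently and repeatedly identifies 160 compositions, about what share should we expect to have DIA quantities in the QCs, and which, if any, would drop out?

What has to happen between a DDA identification and a DIA quantity? The glycopeptide must be written into the library, accepted by DIA-NN, and detected in the QCs. The statistician's list reflects only the search that precedes all this.

Is detection the main limit? I doubt it. The compositions are found repeatedly in a pool, the chromatography and mass range match, and narrow Astral windows are sensitive and selective. I would expect only a few weak signals to be lost there. Is the glycan list too small? No, it has already supported all 160 identifications.

Does every identified glycan reach the library, though? That is less secure. FragPipe builds libraries with EasyPQP, which ordinarily matches modification masses to Unimod entries. That table is separate from the glycan search list and covers only some compositions. If this version's default conversion relies on it, unmatched glycans could be discarded however good their spectra are. The QCs would still look excellent for everything that remained.

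Which would be lost? Unimod covers small and familiar glycans much better than large, elaborate ones. I would expect high mannose and common biantennary forms to survive. Many triantennary and tetraantennary forms, especially those combining several sialic acids with fucose, would be vulnerable. Branching and fucosylation change in liver disease, so the loss could remove the most interesting tests. These compositions would be absent from every sample, and imputation could not recover them.

I would plan for roughly a third to a half, about 50 to 80 compositions, with dropout concentrated among large glycans lacking a Unimod match. I think this selective loss is more likely than not, but the share is a rough guess. Before preregistering, process one QC and compare compositions across the search results, library and DIA report. If they vanish at library building, repair that conversion before freezing the test list.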